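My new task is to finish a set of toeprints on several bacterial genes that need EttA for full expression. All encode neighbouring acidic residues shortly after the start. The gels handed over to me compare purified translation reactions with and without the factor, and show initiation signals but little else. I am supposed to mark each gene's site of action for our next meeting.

Would longer exposures help? Probably not, if unrescued ribosomes abandon the mRNA before the primer is extended. I need to hold them there, and EttA-EQ2 can do that because it lacks the ATPase activity needed to depart. Some will stick at initiation, but enough may reach the acidic stretch. For each gene I will build a neutralised counterpart and give both versions three treatments: buffer, working EttA and EQ2. My candidates will be internal EQ2 bands that neutralisation removes. They would suggest unstable complexes, though proving drop-off takes a separate assay.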